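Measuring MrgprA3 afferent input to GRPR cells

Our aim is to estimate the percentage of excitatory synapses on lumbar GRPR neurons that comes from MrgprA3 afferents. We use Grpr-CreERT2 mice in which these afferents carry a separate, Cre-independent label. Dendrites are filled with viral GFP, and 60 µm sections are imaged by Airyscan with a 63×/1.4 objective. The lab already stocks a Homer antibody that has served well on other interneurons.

The target cells are GRPR neurons, which makes Homer unsuitable for the denominator. Many of their synapses stain weakly or almost undetectably, although those nearby are bright and Homer1 mRNA is normal.

1. Label the synapses virally to avoid that undercount. Each 300 nl injection should contain about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP plus 2.6 × 10⁸ of AAV8-CAG-flex-GFP.
2. Administer tamoxifen on day four or five to activate Cre. Perfuse with 4% formaldehyde around day 18, allowing time for expression.
3. Immunostain GFP and the afferent label, leaving red free for tagRFP.
4. Use only doubly labelled dendrites, since some cells take up one vector.
5. Hide the afferents to prevent selection bias. Pick one tagRFP punctum per 3 µm grid square by a fixed rule, gathering at least 100 per region over several regions and sections per mouse.
6. Restore the afferent channel and calculate 100 × apposed puncta / sampled puncta. Call the result band-specific if you sampled only the termination band, because dendrites extend beyond it.
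7. Check spine density against fill-only controls, as excess PSD95 can alter synapses.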